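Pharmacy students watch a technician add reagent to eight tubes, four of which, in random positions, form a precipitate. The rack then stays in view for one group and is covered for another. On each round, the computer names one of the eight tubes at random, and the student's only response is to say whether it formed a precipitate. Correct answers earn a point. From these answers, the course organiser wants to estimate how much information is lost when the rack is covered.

A model must first account for what participants are free to do. When observers choose their own set of locations after a demonstration, covering it can push some into reproducing the whole set, unsuccessful choices included. Their errors pass for forgetting unless people are classified individually. These students answer one factual question about a tube selected for them. They have no set of choices to reproduce, so the standard correction for guessing applies.

Suppose a student knows a tube's outcome with probability m and otherwise answers "precipitate" with probability g. For a tube that precipitated, the chance of a correct answer is m + (1−m)g. For a clear tube, it is m + (1−m)(1−g).

The two kinds are equally likely to be named, so averaging cancels g. Accuracy is a = m + (1−m)/2, which rearranges to m = 2a − 1.

Compute this for every student and subtract the covered group's mean from the uncovered group's mean. Under this simple know-or-guess model, the difference estimates the share of outcomes lost by relying on memory. Report it with its confidence interval.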